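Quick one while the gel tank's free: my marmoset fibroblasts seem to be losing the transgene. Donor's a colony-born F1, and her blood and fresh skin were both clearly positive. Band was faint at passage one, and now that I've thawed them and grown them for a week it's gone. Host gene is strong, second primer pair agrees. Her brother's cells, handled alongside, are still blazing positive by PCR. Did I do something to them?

Probably not. She is most likely a non-transgenic chimera with blood cells from a transgenic twin, as is common in marmosets. Those cells make blood and fresh skin positive, but freezing, thawing and at least five days of regrowth deplete them, revealing her own genotype. Silencing wouldn't remove a genomic PCR band.

1. Run transgene qPCR or droplet PCR on her blood, washed hair roots and fibroblasts, with her brother's cells as the control. Positive blood with negative fibroblasts and negative or trace hair supports chimerism.
2. Check her birth record for littermates, though a twin can be lost unnoticed. If one was male, SRY should be present in her blood and absent from the thawed culture.
3. If her hair shows a full carrier dose, check the culture's identity by microsatellites and rebiopsy.

Keep the cells as a likely negative control, and flag her genotype before anyone breeds her as a carrier.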